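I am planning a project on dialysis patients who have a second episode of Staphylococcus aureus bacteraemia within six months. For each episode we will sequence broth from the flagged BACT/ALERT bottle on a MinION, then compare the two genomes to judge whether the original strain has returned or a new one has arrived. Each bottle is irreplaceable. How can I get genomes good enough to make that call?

A hasty comparison can mistake errors in thinly covered genomes for a new strain, so protect your yield. Positive broth is usually about two-thirds microbial, and eliminating human DNA entirely would gain you only around 60%. You could instead lose the sample, since the MolYsis and QIAamp DNA Microbiome depletion kits give impure DNA with no usable reads in one laboratory, and possibly others.

Extract 1–1.5 mL of untreated broth using QIAamp BiOstic Bacteremia and filter human reads with NoHuman. If either genome is shallow, sequence it longer before calling relapse or reinfection.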